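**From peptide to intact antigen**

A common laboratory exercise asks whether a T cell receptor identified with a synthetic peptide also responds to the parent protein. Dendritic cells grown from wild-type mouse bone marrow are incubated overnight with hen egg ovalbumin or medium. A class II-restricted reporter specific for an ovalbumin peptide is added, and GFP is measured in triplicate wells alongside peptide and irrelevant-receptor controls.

The standard analysis requires a rise over unloaded cells, which can miss genuine responders when dendritic cells make and display the antigen themselves. Such antigens call for class II blockade of unloaded cells and a comparison with quieter presenters.

Wild-type mice make no ovalbumin, however, so the standard analysis is sound here. Confirm that peptide activates the reporter, then subtract the percentage of GFP-positive cells in medium wells from that in protein wells. An increase beyond replicate scatter and any change in the irrelevant receptor supports recognition of processed ovalbumin.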